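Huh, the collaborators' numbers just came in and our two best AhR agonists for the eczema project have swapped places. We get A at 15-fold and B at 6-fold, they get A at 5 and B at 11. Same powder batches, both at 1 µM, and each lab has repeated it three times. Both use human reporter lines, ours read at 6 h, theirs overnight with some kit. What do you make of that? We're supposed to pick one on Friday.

My best bet is timing. A may be metabolised by the CYP1A1 it induces and fade overnight, while B persists and keeps accumulating signal. Differences in cell line or dosing fluid come next, since serum content can reorder agonists, followed by overnight toxicity from A.

Before Friday, run both at 6 and 24 hours in your line, from 1 nM to 10 µM, with a reference agonist and viability readout. Ask the collaborators for a 6-hour read and what's in their kit's dosing medium. If the ranking follows time, you have your explanation. If it follows the lab, match medium and serum, then compare cells.

Ideally, choose on CYP1A1 and filaggrin induction in keratinocytes. Failing that, I'd favour B for sustained activity if viability holds, keeping A as backup, since rapid clearance can suit a topical drug.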